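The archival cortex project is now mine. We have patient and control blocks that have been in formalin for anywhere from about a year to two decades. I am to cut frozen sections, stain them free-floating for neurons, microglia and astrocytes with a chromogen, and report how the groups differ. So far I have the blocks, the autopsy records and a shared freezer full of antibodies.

I'm tempted to grab whichever NeuN antibody everyone likes, but neither reputation nor clonality predicts what happens in tissue this old. The rabbit monoclonal ab177487 can look excellent on a one-year block and show next to nothing at five years or beyond. I could mistake that for cell death. The mouse monoclonal ab104224 is the better candidate, as it can remain usable out to twenty years.

I'll begin with 50-μm sections from both ends of our storage range. They will get 20 minutes of citrate retrieval in a boiling bath, then ab104224 at 1:5,000 for 18 hours at room temperature. I want to see neurons throughout the gray matter with one shared development time. If just the old sections are empty, I'll check cresyl violet and try another antibody.

I also need patients and controls with similar fixation times. NeuN, Iba1 and Nissl tend to dim, whereas GFAP may darken, so one correction cannot serve them all. These patterns have not been consistent between labs. I'll plot each marker's donor means against years in formalin, and include duration as a covariate if I can't match.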